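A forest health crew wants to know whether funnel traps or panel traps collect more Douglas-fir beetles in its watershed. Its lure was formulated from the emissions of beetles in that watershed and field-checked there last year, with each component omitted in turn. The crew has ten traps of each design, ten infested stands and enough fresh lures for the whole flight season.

**1. Why should the crew first pair the two designs within every stand?**

Beetle abundance varies between stands and could swamp the effect of design. Put one trap of each type in each stand, at least 15 m apart, assign positions randomly and bait them identically.

**2. Does the bait need redesigning beforehand?**

No. Redesign matters when a lure reflects another population's pheromone, or includes a traditional component that nobody has checked locally. Then a blend based on local emissions may catch several times more. This lure already comes from the watershed's own beetles, and its components have been tested there. The crew should use it as planned.

**3. How should the winner be chosen?**

Sum the identified Douglas-fir beetles in each trap, discarding a date for both traps in a stand if either sample is lost. Fit a Poisson mixed model, count ~ design + (1 | stand), and check for overdispersion, switching to a negative binomial model if needed. Test design by likelihood ratio and report the catch ratio with its confidence interval.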